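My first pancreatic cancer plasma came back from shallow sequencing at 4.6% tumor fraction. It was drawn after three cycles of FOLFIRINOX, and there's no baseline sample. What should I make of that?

Treat it as unquantifiable for now, since it could be a low level of tumor DNA or just background. The nominal detection limit for ichorCNA is about 3%, but in some labs it levels off near 5% even with very little tumor present. Without a baseline it can't show response, since the patient could have started much higher or lower, and pancreatic cancers often shed little even before treatment.

I'd work through it in this order:

1. Look at the copy number plot. Clean arm-level changes, such as losses of 9p, 17p and 18q or gain of 8q, support tumor. Waves or shifts mainly on chr19 suggest GC bias.
2. Check the fit. You want a MAD below about 0.15, preferably much lower. Rerun with ploidy fixed at 2, subclones off and normal fraction starts of 0.95, 0.99 and 0.995.
3. Compare healthy plasma processed the same way and kept out of your panel of normals. If it also reads 3–5%, try a better matched panel. Add patient samples known to have low burden when you can, since healthy plasma alone can understate your floor.
4. Confirm with KRAS ddPCR, ideally for the known tissue variant. A heterozygous mutation should be near 2%, and a clean negative with 10–20 ng would argue strongly against the estimate. It tests only one locus, though, so follow up any convincing arm-level changes against tissue.

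If confirmed, persistent tumor DNA is generally unfavorable, but needs reading alongside CA19-9 and imaging and shouldn't change treatment alone. Use this draw as your reference, and take the next just before a cycle, since G-CSF and chemotherapy can raise background DNA.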